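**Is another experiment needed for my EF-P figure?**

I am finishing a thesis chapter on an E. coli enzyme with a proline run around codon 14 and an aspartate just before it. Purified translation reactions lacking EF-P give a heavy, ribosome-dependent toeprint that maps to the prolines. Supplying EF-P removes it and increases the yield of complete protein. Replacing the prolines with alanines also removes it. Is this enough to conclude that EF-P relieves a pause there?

**Best answer**

Yes. Comparing lanes with and without a factor becomes unreliable when ribosomes do not stay at the obstacle, as can happen with the early acidic motifs that EttA acts on. There, an ATPase-deficient EttA mutant can capture an otherwise invisible complex. Your heavy toeprint without EF-P shows that these ribosomes stay put, despite the nearby aspartate, so no trap is called for. Present the two lanes with the alanine control and protein yields, mark the P site 15–16 nucleotides upstream of the band, and describe a proline-dependent stall relieved by EF-P.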